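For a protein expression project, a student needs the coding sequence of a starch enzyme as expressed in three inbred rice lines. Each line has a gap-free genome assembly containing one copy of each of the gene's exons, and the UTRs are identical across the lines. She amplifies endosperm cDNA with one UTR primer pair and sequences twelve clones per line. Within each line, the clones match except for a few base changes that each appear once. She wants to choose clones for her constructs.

**1. When can the commonest clone mislead, and does that apply here?**

It can mislead when a plant makes different transcripts that amplify unequally. For example, duplicated first exons with different 5′ UTRs may splice onto the same downstream exons, so that the forward primer determines which coding sequence dominates. Where the locus is unknown, that possibility justifies using two forward primers from the beginning.

Here, each line's own assembly shows every exon once, and the UTRs are conserved. The lines are also inbred, so a second allele is not expected. There is no competing copy for the primer to discriminate against, and her single pair is appropriate.

**2. How should she choose the clones?**

She should follow the usual procedure. First, she trims away vector, primer and poor-quality sequence, and makes sure that good reads cover the whole coding region. Next, she aligns the clones within each line and takes the majority sequence. She then compares it with the exons in that line's assembly, checks the splice junctions, and translates it to confirm a complete reading frame. Finally, she picks a clone that matches the consensus exactly, transfers its coding region to the expression vector, and sequences the finished insert and its junctions.

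The scattered changes are most likely errors from reverse transcription, PCR or sequencing, since none recurs. She can simply leave those clones aside.

**3. Does she need further experiments before reporting the sequences?**

She does not. A consensus that agrees with the line's own genome answers her question, so she can report one endosperm coding sequence per line. Another forward primer or 5′ RACE would add little, because she has no rival copies to find or rank, and the genomic locus is already sequenced. More clones might reveal a rare splice variant, but her constructs do not depend on finding one. She can go ahead with protein expression.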